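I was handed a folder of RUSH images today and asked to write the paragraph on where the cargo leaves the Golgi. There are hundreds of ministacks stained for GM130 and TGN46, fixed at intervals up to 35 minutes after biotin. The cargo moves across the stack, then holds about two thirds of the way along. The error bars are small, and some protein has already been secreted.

My first thought is that it exits before the TGN, but what have I actually measured? Each position is the sum of cargo fractions multiplied by their locations. If a third has just arrived at zero and the rest is in the TGN at one, I get two thirds. Biotin release doesn't switch off, so late arrivals are plausible. Small error bars only make that average precise.

Above all, I need a chase of an hour or more, until the ER is drained. Cycloheximide won't remove what is already waiting there. I'll stain galactosyltransferase and watch for cargo moving beyond it.

I also want immunogold counts at 35 minutes from more than 15 stacks. Peaks in the first cisterna and TGN would expose the mixture. Finally, I'll blot a soluble furin-cleavable version, expecting mainly intact protein in cells and only cut protein outside. That alone can't settle it, since furin travels further.

Other groups' findings vary, so I must check this here. For now I'll write, "Cargo progresses from cis to trans, with TGN passage likely but untested."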